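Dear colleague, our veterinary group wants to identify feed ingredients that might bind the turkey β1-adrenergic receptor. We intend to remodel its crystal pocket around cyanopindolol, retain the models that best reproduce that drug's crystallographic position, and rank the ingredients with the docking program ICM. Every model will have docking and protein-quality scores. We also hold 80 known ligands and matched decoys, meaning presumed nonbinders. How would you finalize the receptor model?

Find out whether your retention rule helps before you delete anything. With β2-adrenergic and adenosine A2A receptors, ligand-directed refinement and ICM yield some faithful poses whose pockets screen worse than the crystal, and some unfaithful ones whose pockets screen better. Turkey β1 is a close relative, though kinship doesn't establish the same behavior. Should it share the problem, you could discard your most useful model.

Normalize both scores, weight them equally and shortlist 25 models. Record each one's hydrophobic, aromatic, ionic and hydrogen-bond contacts by residue. Group them by Jaccard distance, which is one minus the fraction of their combined contacts that two models share, with a cut around 0.6.

Now screen a few models your rule accepts, equally many top-scoring group members it rejects, and the crystal. Choose the best accepted and rejected models on half your ligands and decoys. Compare their ligand recovery with the crystal's on the remainder, resampling compounds to estimate noise.

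Use the crystal if it comes first. Failing that, retain your rule unless a rejected model wins by more than the noise, in which case abandon it and start with each group's top scorer.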